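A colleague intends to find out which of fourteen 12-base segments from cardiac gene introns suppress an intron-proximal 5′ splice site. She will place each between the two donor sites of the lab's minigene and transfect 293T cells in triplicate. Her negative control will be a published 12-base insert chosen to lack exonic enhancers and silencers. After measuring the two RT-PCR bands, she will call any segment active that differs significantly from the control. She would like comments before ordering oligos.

The reporter and readout suit the question, but I would add controls to the order. Inserts meant to be neutral give different splicing ratios in this kind of 293T assay, and a published one can itself suppress the proximal site despite passing an exonic screen. If hers does, a cardiac segment of equal strength will seem to do nothing, while an inert segment will seem to enhance. Triplicates measure variation between wells and tell her nothing about variation between control sequences.

The main change is to use six to nine unrelated 12-base controls. She should screen them against conserved intronic motifs of five to seven bases, including every member of each family, as well as exonic enhancers and silencers. I would scan across the cloning junctions too, as it takes little effort.

All controls should go into the same triplicate transfection as the fourteen segments, with each sample scored as distal / (distal + proximal). She should exclude any control that carries a motif and also moves splicing the way that motif predicts, and say so in the write-up. A match alone doesn't establish activity, and an outlier with no explanation should stay on the plot.

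Next, she should compare each segment with the mean of the retained controls, using a t test at p < 0.01. Because a control can also reach that threshold, she must weigh each shift against the range of the controls themselves. Finally, she should repeat the comparison against whichever retained control suppresses most. That tougher standard may miss weak suppressors, so both results belong in her table.

Her published insert can run alongside. If it proves suppressive and contains a conserved intronic motif, the motif is the probable cause, though the match could be a coincidence.

I can't promise more accurate calls, as that benefit is undemonstrated, but she will see how far her conclusions depend on the choice of control. I recommend going ahead once the panel is added.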